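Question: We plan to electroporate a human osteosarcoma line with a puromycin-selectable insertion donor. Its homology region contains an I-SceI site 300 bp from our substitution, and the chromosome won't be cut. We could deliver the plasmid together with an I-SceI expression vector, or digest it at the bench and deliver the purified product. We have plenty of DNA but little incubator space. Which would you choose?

Best answer: Your options differ in whether the DNA makes its journey with its ends exposed. Free ends encourage integration, but only in molecules that last long enough to reach the nucleus, and linear ones are probably more easily degraded en route. A bench digest could therefore fill your limited shelves with sparse dishes.

In an electroporated fibrosarcoma line, circular donor cleaved inside the cell gives roughly 2.5 to 3 times as many resistant colonies per viable cell, and yields targeted clones where pre-cut donor may yield none. For osteosarcoma cells this is only a suspicion. Degradation is unproven, extra carrier DNA may contribute, and linearization helps in many systems.

I would favour co-delivery, subject to a pilot. Put 10 micrograms of circular donor and about 13 micrograms of nuclear-localized I-SceI vector in 0.8 mL. Compare it with pre-cut donor and with uncut donor lacking nuclease, both topped up with empty vector. Seed about 500 cells from each without puromycin, then divide resistant colonies by cells plated times plating efficiency. If the effect carries over, co-delivery should come out ahead, though only PCR across both junctions will tell you about targeting.

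Before scaling up, move the cut to about 1 kb from your substitution, with homology on both sides. On the thin fibrosarcoma evidence, most targeted clones lose an edit only 300 bp away.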